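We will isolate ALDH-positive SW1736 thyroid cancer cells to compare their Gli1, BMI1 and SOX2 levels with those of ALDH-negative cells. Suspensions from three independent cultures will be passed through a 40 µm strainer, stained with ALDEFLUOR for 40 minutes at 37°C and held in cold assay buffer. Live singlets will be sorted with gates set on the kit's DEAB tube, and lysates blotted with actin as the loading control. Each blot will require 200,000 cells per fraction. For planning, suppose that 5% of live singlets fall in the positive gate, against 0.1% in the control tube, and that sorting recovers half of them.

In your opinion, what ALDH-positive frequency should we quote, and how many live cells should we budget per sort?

Quote an ALDH-positive frequency of about 5% of live singlets, with the 0.1% DEAB background stated alongside. Budget at least 8 million live singlets per sort, or about 10 million for a working margin.

The frequency would be misleading if cells were bright because of autofluorescence or nonspecific dye retention, but the DEAB tube measures those contributions. It contains the same cells and substrate with ALDH inhibited, so cells that were bright for either reason would remain in the gate. Only 0.1% do, against 5% without inhibitor. Background therefore accounts for roughly one in fifty positive events, and subtracting it gives 4.9%. That is too small a correction to affect either the quoted figure or the blots.

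For the budget, 5% positive multiplied by 50% recovery means that 2.5% of the live singlets entering the sort are collected as positives. Obtaining 200,000 takes 200,000 ÷ 0.025, or 8 million. Starting with 10 million should yield about 250,000. These counts refer to live single cells after straining, so harvest enough to reach them at that stage. The negative fraction will be plentiful, and you can collect a matching number from the same run.

Across three cultures, this comes to 24 million live singlets at minimum, or 30 million with the margin. Each sort supplies one blot, so scale up proportionally if Gli1, BMI1 and SOX2 will be run on separate blots.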